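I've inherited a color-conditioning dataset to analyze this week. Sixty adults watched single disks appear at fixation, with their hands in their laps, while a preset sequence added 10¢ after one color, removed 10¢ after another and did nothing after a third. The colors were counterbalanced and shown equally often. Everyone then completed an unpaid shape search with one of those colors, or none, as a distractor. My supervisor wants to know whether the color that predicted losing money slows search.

My first thought is whether the loss color was secretly worth finding. That happens when training requires a response and a miss costs more than a hit. Expected payoff if correct minus expected payoff if missed is then positive, and apparent capture by loss may come from reinforcement.

Here, though, people just watched, and the sequence fixed every outcome. Nothing they did could reduce a deduction. There were also no correct responses to equate and no responses to withhold. The color simply predicted loss, which matches the question, so I can use the ordinary analysis.

I'll calculate each person's mean correct response time in the four test conditions, applying the same exclusions throughout. The neutral color is my baseline because it is equally familiar. I'll estimate loss minus neutral, gain minus neutral and gain minus loss, with confidence intervals, and inspect errors for a trade between speed and accuracy. If loss reliably slows search, I'll report capture by a signal of monetary loss.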